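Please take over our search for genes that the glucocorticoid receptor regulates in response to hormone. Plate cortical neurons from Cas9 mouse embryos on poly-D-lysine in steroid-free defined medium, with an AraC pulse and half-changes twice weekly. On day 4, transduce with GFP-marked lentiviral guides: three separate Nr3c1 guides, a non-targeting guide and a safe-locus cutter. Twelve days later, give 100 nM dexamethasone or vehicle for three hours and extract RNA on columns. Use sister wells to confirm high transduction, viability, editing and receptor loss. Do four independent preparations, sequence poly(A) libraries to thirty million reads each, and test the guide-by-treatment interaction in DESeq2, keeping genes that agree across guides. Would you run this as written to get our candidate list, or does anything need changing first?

My first concern is whether the vehicle wells are really free of hormone. Common neuronal supplements contain corticosterone, which would partly activate the receptor and shrink the response. The medium here is explicitly steroid-free, so that concern falls away. Glia could contribute a strong glucocorticoid response of their own, but defined medium and the AraC pulse should keep their numbers low enough for a candidate screen.

Next I wonder whether the receptor will be gone in time. Neurons cannot dilute existing protein by dividing, and some edits will preserve the reading frame. However, twelve days should cover both editing and protein turnover, and the sister wells measure receptor loss directly. Some Cas9 mouse lines already express GFP, which could flatter the transduction estimate, but that would not fool the editing and protein checks. Toxicity from AraC or virus should show in the viability check, while the safe-locus cutter accounts for DNA damage and agreement across three guides makes off-target explanations unlikely.

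Could dexamethasone act through something else? At 100 nM it should nearly saturate the glucocorticoid receptor and may also engage the mineralocorticoid receptor. A response carried independently by the latter would persist after Nr3c1 disruption, so it would drop out of the interaction test. That test also separates a changed hormone response from a simple baseline shift caused by losing the receptor, which is the distinction this search needs.

Finally, I consider the timing. Three hours is long enough for primary transcripts to accumulate, although a few secondary responses may appear and slow ones will be missed. That would matter for a claim of direct binding or a complete catalogue, but the aim is a list of receptor-dependent, hormone-responsive candidates, for which thirty million poly(A) reads should be adequate.

I would run this as written. I am fairly confident that the risk of a misleading list is low, because each serious failure I can identify is either controlled or would show in the sister wells.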